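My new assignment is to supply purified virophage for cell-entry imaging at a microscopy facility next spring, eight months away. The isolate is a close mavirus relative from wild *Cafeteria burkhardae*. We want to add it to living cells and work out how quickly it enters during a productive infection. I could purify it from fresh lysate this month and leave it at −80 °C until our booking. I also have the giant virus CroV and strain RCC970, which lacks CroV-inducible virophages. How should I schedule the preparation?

Entry times from that frozen preparation would describe particles that cannot establish an infection. Thawed virophage of this kind has lost all infectivity, and I don't need to settle which step fails to rule it out for imaging. Inducing the wild strain next spring could hand me different virophages, since its output varies each time.

What I should prepare now is a cell line. I'll remove CroV with two 0.22 µm filtrations, add the fresh filtrate to RCC970 alone, and passage for a week to allow integration. From cultures with 0.1–0.3 virophage copies per genome, I'll clone at 0.3 cells per well and freeze those positive for polymerase B.

This autumn I'll check, in replicate, that thawed cells given CroV release the right virophage, and that it multiplies only with CroV. Unmodified cells with CroV will be my negative control, and my live source stays until then.

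In spring I'll induce again, filter, amplify once in RCC970 with CroV, and purify. I'll time the final harvest for the fortnight before our booking and carry the particles over at 4 °C.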